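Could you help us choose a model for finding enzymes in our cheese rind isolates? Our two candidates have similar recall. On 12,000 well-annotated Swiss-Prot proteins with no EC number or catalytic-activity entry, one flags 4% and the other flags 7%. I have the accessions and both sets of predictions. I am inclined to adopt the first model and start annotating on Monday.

Check those negatives first, because some may be enzymes and the second model could be losing points for finding them. With predictions hidden, grade all 12,000 using current names, families, Gene Ontology terms and cautions, screening first for inhibitors, pseudoenzymes and noncatalytic subunits. Distinguish explicit enzymes, likely enzymes, uncertain cases and supported nonenzymes, which need a recognized noncatalytic role and no catalytic evidence. Compare each model's flagged fraction across grades. Base your choice on the rates among supported nonenzymes, with and without uncertain cases. The ranking could reverse.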